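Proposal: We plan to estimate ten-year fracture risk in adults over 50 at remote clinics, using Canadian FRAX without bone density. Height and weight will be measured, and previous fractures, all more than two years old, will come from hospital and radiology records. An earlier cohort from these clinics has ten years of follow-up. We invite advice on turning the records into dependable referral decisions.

Review: Faulty recall is the obvious objection, but fractures taken from medical records do not depend on anyone's memory.

My concern is that a varied history must pass through one yes-or-no input. When unlike contributions receive a common value, the exceptional ones are drawn toward the rest. Vision researchers meet this when they map a neuron with flickering bars, since its summed response conceals differences among its inputs that, in models, matter greatly.

Here the hidden differences are fracture site and number. I suspect that people with spinal or repeated fractures will be scored too low and referred too seldom.

That underestimate is established for Canadian FRAX with bone density. There, major osteoporotic fracture probability needs multiplying by 1.3 after an old clinical vertebral fracture or at least two fractures, and hip probability by 1.7 after at least two. A lone hip fracture is left alone. Without density, these factors are unproven, and the hip exception might not hold.

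The applicants should therefore split their earlier cohort by those histories. In a random two-thirds, divide each group's observed ten-year incidence, with death as a competing risk, by its mean prediction. Keep ratios whose confidence intervals exclude one as multipliers, and check that adjusted ratios approach one in the remaining third before using them for referral.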